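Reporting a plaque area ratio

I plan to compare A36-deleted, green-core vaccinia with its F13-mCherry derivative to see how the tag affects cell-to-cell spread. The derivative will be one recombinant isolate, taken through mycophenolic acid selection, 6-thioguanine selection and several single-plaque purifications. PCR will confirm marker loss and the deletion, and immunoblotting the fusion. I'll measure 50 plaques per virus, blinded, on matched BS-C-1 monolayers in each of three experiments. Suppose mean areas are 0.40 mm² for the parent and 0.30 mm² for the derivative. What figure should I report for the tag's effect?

Let's follow the virus from the parent stock to the ratio. We start with an A36-deleted, green-core genome and recombine in the tag along with a selectable marker. Mycophenolic acid keeps genomes carrying the marker, and 6-thioguanine keeps those that have lost it again. At that point a genome could retain the fusion or revert to the parent, but the immunoblot establishes the fusion, PCR confirms marker loss and the deletion, and repeated plaque purification leaves parental virus behind.

What else could travel with our isolate? Each single-plaque pick fixes whatever mutations its founder carried, and neither check would see a distant one. To explain our result, though, it would have to cut plaque area by about a quarter. Vaccinia has a proofreading polymerase, so a handful of cloning rounds should fix few changes, and only a small fraction of those would affect spread that much. The drugs select on the marker, and picking typical plaques gives no advantage to poor spreaders. Meanwhile, we have deliberately altered F13, a protein needed for wrapping and spread. The tag is much the likelier cause. A second isolate or a revertant would strengthen the attribution, but we have no reason to discount the number.

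Next the virus goes onto matched monolayers and becomes an area. Could we be leaving the smallest plaques uncounted? At 0.30 and 0.40 mm², the diameters are about 0.62 and 0.71 mm, so both are easy to see, and both viruses carry the same green label for outlining them.

So we divide 0.30 by 0.40 and report an area ratio of 0.75, a 25% reduction in mean plaque area with F13-mCherry in the A36-deleted background on BS-C-1 cells. We take the confidence interval from the three experiment-level ratios and state that one isolate was tested.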